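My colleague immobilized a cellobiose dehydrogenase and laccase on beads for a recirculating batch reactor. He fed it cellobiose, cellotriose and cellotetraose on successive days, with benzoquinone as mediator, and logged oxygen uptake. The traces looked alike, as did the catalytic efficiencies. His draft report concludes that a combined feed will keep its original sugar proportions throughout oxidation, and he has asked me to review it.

The conclusion goes beyond the data, because the sugars never had to compete. An enzyme can process them alike in isolation and still take the longest first from a combined feed. This behavior is not established as a general rule, but his reactor can easily be checked for it.

The essential addition is an equimolar run resolved by compound, since an oxygen probe reports only the total. He should run it in triplicate beside the single feeds, using the operating mediator concentration and equal bead activity per reducing end. He should withdraw several samples while all three sugars remain. Hydrophilic interaction chromatography with evaporative light scattering detection, calibrated quadratically for each sugar and acid, will give the fractional conversions f. Constant totals at each chain length will guard against mistaking hydrolysis for preference.

He can then set ln(1 − fA)/ln(1 − fB) against the kcat/KM ratio, with uncertainties on both. Meanwhile, the report should say that the individual efficiencies are similar, although longer chains may be depleted earlier.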